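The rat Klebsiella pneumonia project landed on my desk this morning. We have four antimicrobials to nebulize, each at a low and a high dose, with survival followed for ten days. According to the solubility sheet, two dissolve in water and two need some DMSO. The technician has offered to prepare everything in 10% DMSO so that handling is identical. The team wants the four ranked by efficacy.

A quick ranking from that design could put a good water-soluble drug last because it performs badly in a solvent it never needed. A DMSO sham would not warn me, since it shows only what the solvent does without drug.

With silver complexes in infected mice, 10% DMSO appears able to wipe out most or all of the high-dose benefit. That evidence is narrow and may not apply to our drugs in rats, so I need to build in a check.

The two soluble drugs will go in sterile water at both doses. I will dissolve the other two in DMSO and dilute to the lowest shared percentage that holds their top doses. Each vehicle gets its own infected sham, run concurrently.

I will also give both soluble drugs in the DMSO vehicle as bridging arms, favoring the high dose if rats are scarce. At each bridged dose, I will calculate (treated minus sham survival in DMSO) minus (treated minus sham survival in water), with a confidence interval. Unless that excludes a meaningful difference, the team gets a separate ranking for each vehicle.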